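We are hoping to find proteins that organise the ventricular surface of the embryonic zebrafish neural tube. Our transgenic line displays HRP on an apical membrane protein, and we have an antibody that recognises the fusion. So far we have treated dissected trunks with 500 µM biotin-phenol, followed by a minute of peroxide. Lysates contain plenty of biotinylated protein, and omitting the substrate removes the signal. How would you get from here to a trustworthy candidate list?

Find out where the biotin lands, then reduce the reaction until it matches your bait. Your conditions can put the strongest signal on basement membrane micrometres away. Radicals probably exhaust local targets and continue to matrix rich in reactive residues. Omitting substrate abolishes that signal too, so your control cannot demonstrate proximity.

1. Co-stain the fusion and biotin. Measure the separation of their peaks along lines running from the lumen through the surrounding matrix. Your apical bait suits this check, whereas a basal one would look right regardless. If apical biotin is faint, inspect distant structures before adding substrate or permeabilising.
2. Test 500, 50, 40, 20 and 10 µM substrate, always incubating for 30 minutes and reacting for one minute with 1 mM peroxide. This step matters most. Cover the whole range, since a tenfold reduction may fall short.
3. As an alternative, keep the concentration and quench after 15 seconds.
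4. For each cell, calculate R = (apical intensity − background) / (matrix intensity − background). Select conditions with high R, coincident peaks and signal you can detect in every repeat.
5. If there is distant signal, treat labelled, fixed trunks with 0.05% collagenase for 30 minutes. Matrix-bound biotin should disappear. Then increase laser power, as local labelling may be one or two orders of magnitude dimmer.
6. Redo the series for any new preparation or compartment. More intact tissue may need more substrate, while a Golgi or secretory-vesicle bait may need only about 5 µM.
7. Image samples made under the final conditions before submitting anything for proteomics.

Treat these amounts as starting points. They rest on limited HRP imaging in fly ovaries, and better specificity has not been confirmed by mass spectrometry. Your zebrafish images should decide the conditions, and staining a few eventual candidates will help check the list.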